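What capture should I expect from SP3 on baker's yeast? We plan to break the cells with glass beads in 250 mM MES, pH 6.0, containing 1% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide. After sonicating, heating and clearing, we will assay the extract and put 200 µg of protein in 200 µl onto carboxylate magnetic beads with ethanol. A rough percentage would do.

Best answer: With yeast most people would worry about incomplete wall breakage, but you measure your input after clearing, so that won't affect the percentage captured.

The harder part is that you need a forecast for molecules taken far from their familiar state. Rules about solubility and charge are learned on folded proteins in water, and they can lose their force once structure and solvent have both changed.

Here those rules look discouraging. The beads are negative, so is SDS-coated protein, and your pH is below the 7 or more that protocols usually request. You might predict that most protein stays dissolved, and give up the acidity that protects your thiols. However, ethanol probably deposits unfolded protein on the beads as aggregates and weakens its detergent coat, while so much buffer damps the repulsion.

What is known is that this buffer allows over 90% capture of pure albumin, that mammalian lysates bind well too, and that your N-ethylmaleimide concentration is compatible. I would suspect roughly 90% for yeast, but that is an extrapolation, so run one pilot. Mix your sample with 40 µl of beads at 50 µg/µl for five minutes, add 400 µl of absolute ethanol, shake for five minutes and separate for two. Dry a known share of the supernatant and run it beside input dilutions, where it should look no stronger than about a tenth of the matching input. If loss is well above 10–20%, examine ethanol fraction, bead amount and DNA shearing first. Otherwise, carry on loading at pH 6.0.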